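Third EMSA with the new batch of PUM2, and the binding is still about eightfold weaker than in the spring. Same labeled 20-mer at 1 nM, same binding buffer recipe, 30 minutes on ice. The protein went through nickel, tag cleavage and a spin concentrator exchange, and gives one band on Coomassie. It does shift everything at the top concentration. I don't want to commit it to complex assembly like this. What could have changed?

My best bet is that less of the protein is active, most likely because bacterial RNA came through, which Coomassie won't show.

- Check A260/A280 first. Clean protein is near 0.6. Above about 0.7, add a 1 M NaCl wash on nickel and a heparin column.
- The concentration may be overestimated, so run it beside BSA standards and any spring protein.
- The concentrator may have caused aggregation or left salt and imidazole behind. Gel filtration with fresh reducing agent fixes both.

Then titrate against RNA at least tenfold above the apparent Kd to measure the active fraction. Roughly 12% would explain your result. If a spring aliquot also binds weakly now, replace the probe and buffer. Go ahead with assembly once affinity is back within about twofold.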